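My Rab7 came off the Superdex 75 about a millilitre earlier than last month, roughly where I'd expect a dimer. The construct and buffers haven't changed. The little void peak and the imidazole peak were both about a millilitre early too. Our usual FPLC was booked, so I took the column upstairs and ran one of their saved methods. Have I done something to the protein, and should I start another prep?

Your protein is almost certainly fine, so don't start another prep. Dimerization would move the Rab7 peak, but it can't move the void or the imidazole. When all three shift by the same amount, the difference lies in the instrument or in where it sets zero.

Most likely, the upstairs method starts counting after the sample loop has been emptied, while yours counts from the start of injection. A smaller loop or less tubing between the valve, column and UV cell could also contribute. A pump calibration error would shift late peaks more than early ones, so it fits less well.

Compare the injection marks and sample application steps in the two runs, then subtract the void position from the Rab7 position in each. If those distances agree within about 0.1 to 0.2 mL on a 24 mL column, the protein is running just as before. For independent confirmation, run 100 µL on your usual FPLC with your usual method.

Check the fractions on a gel before pooling, since an incorrect delay volume upstairs could put the protein a tube away from where the trace suggests. Then carry on as normal. If you want to estimate sizes on that system in future, run the standards there with the same loop and method.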